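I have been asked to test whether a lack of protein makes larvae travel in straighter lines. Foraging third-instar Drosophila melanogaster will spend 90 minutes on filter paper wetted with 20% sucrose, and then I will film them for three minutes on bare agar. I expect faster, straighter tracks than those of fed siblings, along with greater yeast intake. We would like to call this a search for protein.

Above all, I need to see whether water alone undoes the change. I will split one treated batch between water and fresh 20% sucrose for 15 minutes, rinse both briefly and identically, and film them beside fed siblings that get the same transfers.

Extra yeast eating cannot tell me why the tracks change, because these larvae also drink about double the normal amount. I will therefore measure water and yeast intake in separate 15-minute dye assays.

Crawling after this treatment comes back to roughly fed levels on water, with no protein supplied. Thirst is the likely reason, but moving the animals also takes them off sugar and disturbs them, which is why I need the half that goes back onto sucrose. Recovery confined to water points to water balance or sugar load, whereas recovery in both halves points to handling or time. Should neither recover, I would try protein next.

I am dropping "search for protein" from the working figure title. I will present the crawling as likely to involve thirst and give yeast appetite its own panel.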